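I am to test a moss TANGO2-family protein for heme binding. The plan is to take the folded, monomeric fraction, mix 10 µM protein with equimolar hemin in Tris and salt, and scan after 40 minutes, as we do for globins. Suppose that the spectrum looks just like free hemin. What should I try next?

Most people would blame misfolding, but I am starting with folded material. What bothers me is judging an unfamiliar subject once, at a time that suits quick ones. Until enough time passes, sluggishness and inability look identical. Toxoplasma parasites with faulty mitochondrial DNA repair can survive a drug yet clear patches in host cells so slowly that the routine count scores them dead.

My 40 minutes belongs to globins, so I could dismiss a real binder. A bacterial member of this family can need over four hours to show the Soret peak of bound heme, and reductant makes that peak earlier and larger. For moss this is only a suspicion, and a quick titration would not test it.

So I would next set up matched reactions with and without 5 mM fresh DTT, each with hemin-only and protein-only controls. I would keep them dark at 20 °C and scan at once, at 30 minutes and hourly for six hours. After subtracting the controls, slow binding should appear as growth near 412 nm, and I would titrate only after finding its plateau.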